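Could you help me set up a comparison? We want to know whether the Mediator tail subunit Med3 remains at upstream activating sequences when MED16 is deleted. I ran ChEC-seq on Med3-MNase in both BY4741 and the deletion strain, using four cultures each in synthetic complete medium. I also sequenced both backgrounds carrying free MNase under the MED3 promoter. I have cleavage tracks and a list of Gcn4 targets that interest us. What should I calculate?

Within one library, upstream regions and transcription end sites experience the same enzyme dose and digestion. Both are accessible, but Mediator should occupy only the former, so gene ends provide a built-in background. Your separate control offers no such assurance. Deleting MED16 could change its MED3 promoter activity and cleavage, and dividing by it could manufacture a loss despite depth scaling.

Begin with westerns for both MNase proteins and an overlay of the scaled controls. If either differs between backgrounds, count two windows per gene: the strand-aware 500 bp upstream of the transcription start (U), and 500 bp centered on the transcription end (T). Use counts per million, average consistent cultures, and drop genes whose low T makes ratios erratic. Compare log2(U/T) between genotypes across your Gcn4 targets with a Wilcoxon rank-sum test.

Run that calculation independently for free MNase, purely as a negative control. You want similar values in both backgrounds, well below wild-type Med3.

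Inspect gene ends too, since binding or selective accessibility changes there invalidate the ratio. A decline accompanied by less Med3 protein remains ambiguous. The evidence for this approach is thin, so keep conclusions to the gene set and verify them by ChIP.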